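A CT physicist might assume that a body-size correction that works for iodine will also serve for calcium. But calcium's ratio of attenuation at two X-ray energies changes less with size, so the software overcorrects. Reducing image noise does not help; the cure is to disable the correction and calibrate with calcium in a test object of matching size.

More generally, a calibration contains assumptions about its original subject, and repeating a measurement more carefully leaves those assumptions in place.

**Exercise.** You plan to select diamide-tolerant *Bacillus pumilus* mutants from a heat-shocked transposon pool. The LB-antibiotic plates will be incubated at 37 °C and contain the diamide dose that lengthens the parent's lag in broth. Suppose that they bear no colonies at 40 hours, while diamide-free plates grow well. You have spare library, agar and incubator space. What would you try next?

**Solution.** Broth is your iodine, and agar is your calcium. The hidden assumption is probably that cells have enough neighbours to help consume the diamide. If so, the dose is too severe for single cells, and pouring more identical plates would waste library, much as a quieter scan preserves the bias. Waiting longer would invite spontaneous mutants.

Lower the dose sharply, but sample it closely. In a heat-shocked *B. subtilis* library, diamide blocks colonies well under the 2 mM that delays broth growth: about 200 µM is selective, 400 µM gives none in 40 hours, and 100 µM gives satellites. To learn whether *B. pumilus* behaves similarly, try fresh plates at 0, 2.5, 5, 10, 15 and 20% of your broth dose, keeping pretreatment, antibiotic and inoculum unchanged. A suitable dose should give discrete colonies without satellites at 40 hours.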